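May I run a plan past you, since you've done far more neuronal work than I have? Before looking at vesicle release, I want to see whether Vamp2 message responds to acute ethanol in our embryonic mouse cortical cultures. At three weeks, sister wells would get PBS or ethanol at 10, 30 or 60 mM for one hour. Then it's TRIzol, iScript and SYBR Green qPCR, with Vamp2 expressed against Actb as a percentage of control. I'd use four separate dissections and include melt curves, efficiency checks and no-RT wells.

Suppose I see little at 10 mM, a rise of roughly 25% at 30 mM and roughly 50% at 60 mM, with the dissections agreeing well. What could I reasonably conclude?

My eye goes to Actb as the only reference, since a fall in actin message would look like a rise in Vamp2. Could it fall far enough, though? To produce your 50% rise, it would have to drop by a third in one hour. Actb mRNA normally has a half-life of many hours, so even stopping its transcription completely would remove only roughly 5 to 10% in that time. Ethanol would have to trigger rapid, selective destruction of it, which is unlikely at doses these cultures tolerate well for an hour. I'd think harder about it with days of exposure, but here I'm comfortable.

Sister wells take care of differences between preparations, four dissections give you real biological replication, and your PCR checks cover specificity and efficiency. So I'd conclude that acute ethanol raises Vamp2 mRNA in your cortical cultures in a concentration-dependent way, with little effect at 10 mM and about a 1.5-fold increase at 60 mM. Run the statistics on ΔCt values, matched by dissection, and go on to your release experiments.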